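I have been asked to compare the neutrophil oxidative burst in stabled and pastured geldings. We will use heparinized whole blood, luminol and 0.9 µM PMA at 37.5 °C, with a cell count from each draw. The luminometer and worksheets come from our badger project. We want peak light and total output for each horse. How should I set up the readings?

Whatever sense of timing I have comes from a different animal. When a familiar, quick system decides how long one waits, anything slower looks feeble, because lateness and inability are indistinguishable at first. Gene transfer into Impatiens buds is like this: the customary two or three days with the bacterium give almost nothing, yet six work, for unknown reasons.

Badger blood peaks at 10–15 minutes, which would tempt me to stop at thirty. I would then understate both measures, and might call a merely slower group weaker.

I couldn't have deduced the horse's timing, but under these conditions it peaks at about 50–60 minutes. The cause is unknown and the evidence limited. So I will keep the tubes warm and dark, and read every 5 minutes for at least 90, each beside a buffer control. I will pilot a few geldings first, and extend the recording if any maximum falls among the last readings.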